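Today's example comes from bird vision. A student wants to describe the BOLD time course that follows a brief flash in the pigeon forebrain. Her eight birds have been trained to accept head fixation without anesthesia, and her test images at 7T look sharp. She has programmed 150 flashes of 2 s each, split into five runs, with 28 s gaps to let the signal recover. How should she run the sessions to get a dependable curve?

She should pair every flash with a sip of water for a thirsty bird. That means approved overnight water restriction, about 0.2 ml offered for one second while the light is on, and free drinking afterward. The pigeon does nothing to earn it.

Why reward an animal that has no task? Because all that training has made it relaxed enough to sleep. Her images would stay sharp while closed eyes presumably diluted the response, and deleting those trials might leave only a handful.

You may object that drinking shakes the head. Secure the skull by an implanted pedestal, let the lower beak move, and you can expect displacement well under a tenth of a millimeter. You may also object that rewards excite limbic and other sensory areas. They do, so she tracks the jaw with a piezoelectric sensor and takes her curve from primary visual tissue, the entopallium, located in a separate run.

That curve still includes any effect of water. Isolating vision takes light-only and water-only probes with an eye camera, which also lets her verify an alertness benefit known mainly from experience.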